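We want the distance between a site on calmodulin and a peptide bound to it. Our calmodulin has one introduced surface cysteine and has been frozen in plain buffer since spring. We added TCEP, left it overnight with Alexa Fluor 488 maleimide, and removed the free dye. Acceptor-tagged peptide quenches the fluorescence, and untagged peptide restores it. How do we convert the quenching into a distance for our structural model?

The relation r = R₀(1/E − 1)^(1/6), with E the transfer efficiency, assumes one donor position. Consider how the donor got there.

Stored cysteines can pair into disulfide dimers, which sometimes survive TCEP. Paired cysteines cannot attack maleimide, but lysines slowly can. Overnight labeling may therefore scatter donors, making E an average over unrelated distances. The peptide still binds and competes, so that control cannot reveal the error.

It follows that you must establish a free thiol first. Treat an aliquot with 10 mM DTT for 30 minutes at room temperature and compare it with untreated protein by nonreducing SDS-PAGE. Adjust until the double-mass band disappears, then reduce the batch likewise. Desalt thoroughly, since DTT consumes maleimide. Immediately add fivefold dye for two hours at room temperature, pH 7.4, and remove the excess.

Calculate r only after finding about one dye per protein and confirming by tryptic digestion and tandem mass spectrometry that only cysteine carries it. Evidence for TCEP resistance comes from cytochrome b5, so include a TCEP lane to test calmodulin.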